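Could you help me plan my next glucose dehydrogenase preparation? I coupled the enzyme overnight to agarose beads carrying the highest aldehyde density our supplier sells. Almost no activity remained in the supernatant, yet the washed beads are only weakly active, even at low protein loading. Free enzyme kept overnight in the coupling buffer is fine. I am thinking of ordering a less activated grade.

Lower the aldehyde density, as you propose. That move can backfire on hydrophobic materials such as lignin, where the uncovered backbone adsorbs protein and probably inactivates it. Your beads are agarose, which is hydrophilic and binds little protein by itself, so distortion from too many covalent bonds is the likelier culprit. Try two lower grades alongside the current one, holding enzyme loading and coupling time constant. Wash and assay each, then choose the grade with the most activity per gram that remains stable enough for your reaction.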